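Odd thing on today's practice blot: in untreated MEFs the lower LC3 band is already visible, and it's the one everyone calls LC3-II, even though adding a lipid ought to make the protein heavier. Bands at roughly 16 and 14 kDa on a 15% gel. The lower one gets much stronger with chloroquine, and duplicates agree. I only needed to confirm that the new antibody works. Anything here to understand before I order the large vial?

Your blot looks just as it should, so go ahead and order. LC3-II is indeed slightly heavier than LC3-I, but the attached phosphatidylethanolamine makes it more hydrophobic, and it runs faster in SDS-PAGE, probably because it binds more SDS. Apparent sizes of about 16 kDa for LC3-I and 14 kDa for LC3-II are standard.

Seeing LC3-II in untreated MEFs is normal too, because they carry out basal autophagy. Chloroquine prevents its lysosomal degradation, so the stronger lower band, reproduced in duplicate, is good evidence that the antibody recognises the right protein.

For real experiments, normalise LC3-II to a loading control or total protein, since many antibodies detect the two forms unequally and the II/I ratio can mislead. Run each condition with and without chloroquine or bafilomycin, because more LC3-II alone can mean either increased formation or reduced breakdown. Keep the 15% gel, use 0.2 µm PVDF, and avoid repeatedly thawing lysates, as LC3-I is particularly labile.

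Ask for the same lot when you order, especially if the antibody is polyclonal, and save a few aliquots of today's chloroquine lysate as a positive control.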